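How much of a result belongs to the strain you happened to use? The laboratory yeast W303 has a shortened version of a gene called BUD4. A mutation that fully rescues a cell division defect in this yeast can fall short once BUD4 is repaired. Nobody knows why.

Or take hamster cells, the supposedly empty control for particles targeted to a human receptor. They can show weak targeted uptake anyway, probably through a receptor of their own, which inflates the estimate of nonspecific delivery. One stock lacks something and the other has something extra, and each slips its peculiarity into the measurement.

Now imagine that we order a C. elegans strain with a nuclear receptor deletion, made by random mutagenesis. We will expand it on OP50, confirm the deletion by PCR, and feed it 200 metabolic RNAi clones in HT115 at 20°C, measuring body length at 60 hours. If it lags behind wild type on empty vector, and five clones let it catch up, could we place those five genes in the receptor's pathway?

We would be treating everything outside the deletion as normal, even on an unfamiliar diet. But the lag, like the hamster signal, could come from something already resident in the stock. The five rescues, like the yeast rescue, would then depend on a lesion we never meant to study, and we would draw a pathway around the wrong gene.

The analogy can't tell you which lesion, but one is known. A background mutation in the copper importer chca-1 hardly affects worms on OP50, while on HT115 alone they need about 95 hours to reach mid-L4. A screen in such a stock can recover modifiers of copper deficiency.

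So we can't place those genes yet. Outcross, establish several homozygous lines, and time them beside an independent CRISPR null on pure empty-vector HT115. Bleach the eggs, as just 1% OP50 can conceal the trouble. Keep lines that match the null, and confirm all five hits in that second allele.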